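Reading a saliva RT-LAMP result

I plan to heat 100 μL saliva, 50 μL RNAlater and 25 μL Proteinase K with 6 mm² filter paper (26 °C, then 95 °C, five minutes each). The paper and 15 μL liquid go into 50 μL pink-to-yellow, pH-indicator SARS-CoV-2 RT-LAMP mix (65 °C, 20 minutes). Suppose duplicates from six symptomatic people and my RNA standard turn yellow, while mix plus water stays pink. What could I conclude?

The quantity actually being read is acidity, so everything that reaches the indicator matters. Viral RNA is released during digestion and heating, and some travels with the paper and liquid. With no wash, however, the other ingredients travel too. RNAlater makes up 50 of the 175 μL, so the transferred 15 μL contains about 4.3 μL of it, or nearly 7% of the final 65 μL reaction, before counting what the paper holds.

RNAlater is several-molar ammonium sulfate with citrate and EDTA at about pH 5, and heating does not remove these. The reaction therefore receives roughly 0.25 to 0.35 M ammonium sulfate, compared with the usual 10 mM or so. The mix is deliberately barely buffered, and this much ammonium, together with the acidic citrate, should pull it into the orange or yellow range without DNA synthesis. The same salt load is far beyond what the polymerase tolerates, so any viral RNA present is unlikely to be amplified.

Acidic saliva could add to the shift. About 9 μL is carried over, enough to discolour a weakly buffered mix for some donors. That would be an occasional effect, though, whereas RNAlater enters every sample tube and better explains six uniform results. Neither the water control nor a clean RNA standard contains it, so both would behave properly regardless.

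Nothing could be concluded about infection in these six people. The yellow most likely reflects RNAlater carryover, and uninfected saliva would probably look the same. The direct check is to process water and known-negative saliva identically and record the colour before incubation, when an immediate shift would expose the artefact. The fix is to remove all the lysate, wash the paper twice and transfer only the drained paper. Tubes must start pink, processed negatives must stay pink, and spiked saliva must turn yellow before the specimens are retested, ideally alongside RT-qPCR.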